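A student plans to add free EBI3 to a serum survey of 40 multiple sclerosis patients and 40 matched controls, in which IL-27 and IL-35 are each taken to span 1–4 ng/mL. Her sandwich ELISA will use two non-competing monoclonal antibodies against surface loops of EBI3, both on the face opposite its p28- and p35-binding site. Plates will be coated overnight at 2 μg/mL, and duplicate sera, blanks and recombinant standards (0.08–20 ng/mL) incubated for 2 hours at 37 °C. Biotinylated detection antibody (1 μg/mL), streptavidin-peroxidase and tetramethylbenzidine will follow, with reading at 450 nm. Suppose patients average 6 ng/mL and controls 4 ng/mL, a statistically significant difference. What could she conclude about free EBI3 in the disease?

The first thing to check is which molecules can complete this sandwich. Both antibodies bind the face of EBI3 opposite its partner-binding site, so their epitopes should stay exposed when p28 or p35 is attached. Free EBI3, IL-27 and IL-35 should therefore all be captured and detected. Calibrating with free recombinant EBI3 does not make the assay selective for that form. Partner binding could conceivably distort the distant loops, but it would have to nearly abolish recognition in both cytokines, and there is no reason to expect that.

This would matter little if the heterodimers were scarce, but together they span 2–8 ng/mL. EBI3 makes up roughly half the mass of each, so with similar detection per molecule they would contribute roughly 1–4 ng/mL on her standard curve. That could be anything from a quarter to all of the control reading. A rise of about 2 ng/mL in each cytokine, which fits within the stated ranges, would explain the whole patient difference with no change in free EBI3. Cross-reaction with unrelated cytokines is much less worrying, since it would require both monoclonals to bind the same wrong protein.

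She could conclude that total immunoreactive EBI3 is higher in patients, but not whether free EBI3 is higher, unchanged or lower. To measure it, she should replace the capture antibody with one whose epitope is buried by p28 and p35, then confirm that purified IL-27 and IL-35 spiked into serum give negligible signal. Alternatively, she could deplete the sera with anti-p28 and anti-p35 antibodies, checking both heterodimer removal and free EBI3 recovery. Subtracting the survey's IL-27 and IL-35 values would give only a rough estimate, because it needs molar conversion and measured response factors, and it combines the errors of three assays.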